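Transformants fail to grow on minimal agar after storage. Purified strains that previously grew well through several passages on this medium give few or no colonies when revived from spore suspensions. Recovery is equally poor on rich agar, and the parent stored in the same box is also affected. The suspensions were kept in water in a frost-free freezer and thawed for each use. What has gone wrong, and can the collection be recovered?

The spores have most likely died from repeated freezing and thawing without cryoprotectant, made worse by the freezer's automatic warming cycles. The parent's decline and the failure on rich agar both point to storage damage. You can probably recover many strains, since a few survivors are enough.

Stop thawing the tubes until you are ready to rescue them, and try the parent first. Thaw quickly, spread part of the suspension on rich agar without selection, and add the rest to rich broth. Concentrate dilute suspensions by centrifugation, and incubate at the usual temperature for two to three times longer than normal. If nothing grows, try old plates or slants, even dried ones, by covering them with broth. Strains with no living material will need remaking.

Purify survivors on selective medium and confirm the insert by PCR. Check the phenotype in two or three colonies where possible, since a lone survivor may be atypical or a contaminant.

Make new stocks from fresh spores in 15 to 25% glycerol, and keep single-use aliquots at −80 °C with a duplicate set elsewhere. If you have no such freezer, spores of many fungi keep for years on dry silica gel at 4 °C. Test one aliquot after a week, before discarding the source plates.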